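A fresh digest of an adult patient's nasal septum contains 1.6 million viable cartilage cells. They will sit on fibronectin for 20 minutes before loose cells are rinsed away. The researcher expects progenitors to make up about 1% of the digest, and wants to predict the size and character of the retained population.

Let p be progenitor frequency, and let a and b be the attachment probabilities of progenitors and other cells. The retained fraction is f = pa + (1 − p)b. Ordinary septal cells bind readily, so the second term dominates and f is about 0.55, far above articular rates. Expect roughly 880,000 cells, with progenitor purity at most p/f, or 2%.

Accordingly, cultured retained, unattached and unsorted cells share standard markers and similar growth, with no demonstrated matrix gain from selection. Compare all three directly, including collagen expression and multipotency, where findings conflict. Laboratories differ, so measure f yourself.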